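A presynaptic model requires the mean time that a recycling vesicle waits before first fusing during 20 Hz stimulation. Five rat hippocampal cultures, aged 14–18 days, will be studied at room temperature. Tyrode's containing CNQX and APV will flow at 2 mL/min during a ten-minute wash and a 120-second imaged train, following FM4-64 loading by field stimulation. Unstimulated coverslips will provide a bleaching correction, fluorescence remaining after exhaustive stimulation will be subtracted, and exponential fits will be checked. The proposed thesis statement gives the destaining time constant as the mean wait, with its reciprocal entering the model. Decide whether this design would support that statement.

The camera records dye leaving boutons, whereas the model needs the time until vesicles first fuse. Those coincide if a labelled vesicle loses essentially all its dye at its first fusion and the dye clears promptly.

Suppose the result is a clean exponential with a time constant of 30 seconds in all five cultures. Vesicles waiting 30 seconds on average and emptying completely would give that curve. What else would? Vesicles that fused every 15 seconds, losing about half their remaining dye each time, could give the same one. FM4-64 takes time to leave the membrane, so a brief pore opening or rapid retrieval can leave dye behind for a later round. How often that happens in these synapses is uncertain, with labs reporting mixed results, but a 120-second train allows ample time for reuse.

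Do the controls separate these cases? Unstimulated coverslips account for bleaching, and CNQX and APV suppress recurrent excitation. The wash lowers surface background, while perfusion removes dye that has already escaped, without making it leave a briefly opened vesicle. Subtracting the residual fluorescence removes dye that never releases, but dye needing several fusions is gone by then and counts as releasable. Checking the fit cannot help, since both cases can be exponential.

Now suppose destaining is slow or barely visible. That could mean reluctant fusion, but frequent fusion with little dye loss would look similar. Neither outcome identifies the wait, and the likely error has a direction: retained dye lengthens the time constant, so its reciprocal would understate the fusion rate.

The design therefore supports a destaining time constant, but not the proposed statement. Report it under that name, as an approximate upper bound on the mean wait. For the model parameter, measure the rise of a vesicular pHluorin in bafilomycin at the same frequency and temperature. Protons escape even during brief openings, and blocked reacidification means each vesicle counts once. Take the mean wait from that curve, normalized to its recycling-pool plateau and corrected for alkalinization without stimulation, and use that value in the model.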